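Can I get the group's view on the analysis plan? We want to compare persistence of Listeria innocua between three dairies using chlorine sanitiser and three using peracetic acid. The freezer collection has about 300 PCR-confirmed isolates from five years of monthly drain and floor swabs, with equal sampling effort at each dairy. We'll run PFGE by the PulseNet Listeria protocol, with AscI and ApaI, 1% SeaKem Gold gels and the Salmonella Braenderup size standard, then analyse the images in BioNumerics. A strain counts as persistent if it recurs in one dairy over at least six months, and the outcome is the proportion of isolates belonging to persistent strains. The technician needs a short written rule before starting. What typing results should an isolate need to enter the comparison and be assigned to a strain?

The obvious rule is to require clear patterns with both enzymes and exclude anything else. That is safe only if typing failure is unrelated to strain. The protocol was standardised for Listeria monocytogenes, and PCR confirmation of L. innocua does not establish that every lineage will cut with both enzymes.

Poor lysis, overloaded plugs and bad runs are lesser concerns, because fresh plugs usually resolve them and the Braenderup standard supports comparison between gels. Equal sampling also removes effort as an explanation for differences in recurrence. Resistance to digestion is different. Methylation can block a restriction enzyme throughout a lineage, so the same strain would fail every time. If it were a resident strain, exclusion could erase years of persistence from one dairy while leaving a tidy dendrogram. With three dairies per sanitiser, that could change the conclusion. This is only a risk here, but running the two digests on slices of the same plug exposes it at no extra cost, since one clean pattern beside uncut DNA points away from a bad preparation.

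The technician's rule should therefore read as follows. Every confirmed isolate stays in the dataset, and an interpretable pattern with either enzyme is sufficient for strain assignment. Repeat any failed digest once from a fresh plug, alongside a control known to cut, and record reproducible failure to cut as a typing result. Assign isolates to the same strain when both patterns are indistinguishable, or when one is indistinguishable and the other enzyme reproducibly fails to cut in both isolates. Use a fixed band tolerance, such as 1.5%, with visual confirmation. Isolates with no usable pattern, or an unresolved technical failure, remain listed by dairy and date as unassigned, and are never treated as one strain or as sporadic.

Confidence in this rule is high. Because single-enzyme matches discriminate less well, report the comparison with and without them, giving the unassigned count for each dairy.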